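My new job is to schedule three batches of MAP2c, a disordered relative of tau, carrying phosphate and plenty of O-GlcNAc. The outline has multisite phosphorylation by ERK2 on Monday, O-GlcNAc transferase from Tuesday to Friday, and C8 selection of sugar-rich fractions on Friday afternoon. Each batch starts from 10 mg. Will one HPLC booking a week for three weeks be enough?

The bookings assume that Friday's column can pick out a minor change after Monday's reaction has turned one species into dozens. A faint retention difference is easily lost in a crowd of nearly coeluting forms.

That is probably what happens with tau, where C8 enriches the glycosylated protein until it is phosphorylated, and then stops doing so detectably. MAP2c phosphoforms could hide the sugar too. I might spend three weeks making batches that agree nicely and all have crude occupancy. For this protein that is only a suspicion, so the calendar should begin with a pilot.

I'll glycosylate small portions with and without prior ERK2 treatment, cut each C8 peak finely, and measure the fractions by MALDI-TOF, dephosphorylating the analytical aliquots so that phosphate can't pass for sugar. Useful enrichment should appear as a changing GlcNAc count across the peak. I'll also compare phosphate uptake with and without glycosylation. In tau, sugar scarcely affects the total, and phosphorylating first buys only about 1.4-fold more sugar, but I can't assume either for MAP2c.

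If it behaves like tau, I'll allow two HPLC bookings and about two weeks per batch. Each will go through glycosylation and C8, then both again for the desalted poor fractions, with ERK2 reserved for the combined rich pools.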